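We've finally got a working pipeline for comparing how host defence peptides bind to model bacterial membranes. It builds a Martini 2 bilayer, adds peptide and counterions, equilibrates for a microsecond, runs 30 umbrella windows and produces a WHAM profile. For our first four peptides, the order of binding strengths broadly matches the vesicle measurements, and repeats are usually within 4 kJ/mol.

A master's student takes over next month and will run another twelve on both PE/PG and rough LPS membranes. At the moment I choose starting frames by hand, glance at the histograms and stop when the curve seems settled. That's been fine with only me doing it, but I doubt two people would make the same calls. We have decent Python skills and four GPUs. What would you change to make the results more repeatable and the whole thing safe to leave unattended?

I'd turn your three judgement calls into coded rules, keep them in one version-controlled configuration, and tune them on your four finished peptides.

Select frames automatically, taking the one nearest each window centre from three independent pulls with recorded seeds. Require roughly 20% overlap between neighbouring histograms, inserting a window wherever that fails. Extend in 200 ns blocks, discarding the first quarter, until the two remaining halves give binding free energies within 2 kJ/mol, the bulk plateau is flat and replicates agree within 4 kJ/mol. Fix the zero and integration limits, take errors from replicates, and report unresolved pairs as ties.

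For unattended running, use Snakemake with one job per GPU, pinned software and checkpoint restarts. Allow one retry, cap windows at about 2 µs, and flag anything that hits the cap. Stop on grompp warnings, low disk space or a peptide approaching the membrane's periodic image. Each run should produce a one-page pass or fail report.

LPS is the main risk, because it relaxes so slowly that a trapped profile can look settled. Equilibrate it for 5 to 10 µs, then compare inward and outward pulls for one peptide. If they disagree, add replica exchange between windows or restrict the comparison to surface binding. Calcium depletion or polymyxins can also freeze Martini 2 LPS headgroups, and frozen replicates may still agree. Your peptides may not do this, but flag windows where phosphate fluctuations fall well below the peptide-free value and time-averaged maps of headgroup water show sharp spots.

Before handing over, have the student reproduce one old peptide using only the README.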